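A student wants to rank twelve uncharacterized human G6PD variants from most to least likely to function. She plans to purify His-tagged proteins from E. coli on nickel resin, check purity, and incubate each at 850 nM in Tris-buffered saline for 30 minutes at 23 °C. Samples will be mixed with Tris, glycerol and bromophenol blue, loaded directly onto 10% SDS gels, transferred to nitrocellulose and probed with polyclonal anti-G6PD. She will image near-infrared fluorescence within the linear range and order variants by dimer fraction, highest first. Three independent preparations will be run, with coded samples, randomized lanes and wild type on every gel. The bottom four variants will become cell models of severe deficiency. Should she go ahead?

G6PD must assemble into dimers or tetramers to work, so dimer fraction has some appeal as a proxy for function. The detection is also reasonable. A polyclonal antibody is unlikely to lose much binding through one substitution, imaging is within the linear range, and nickel purification should remove most of the bacterial enzyme.

The difficulty is what a dimer band represents on this gel. Although the loading mixture contains no SDS and the samples are unheated, the proteins meet SDS during electrophoresis. Native G6PD subunits associate noncovalently and are likely to separate, at least partly. Material remaining at roughly 120 kDa would then reflect detergent resistance or covalent linkage. With no reducing agent present, cysteines can form disulfides between subunits during purification and incubation, particularly in poorly folded variants that expose normally buried residues.

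A preparation containing no functional dimer could therefore give a strong dimer band, while a healthy variant could run almost entirely as monomer. Wild type on every gel would provide a reference without establishing what the band means, and independent preparations could simply reproduce the artefact. The ranking might even be partly reversed.

Native electrophoresis or size exclusion would measure assembly more faithfully, but would still miss variants that dimerize normally and cannot bind substrate or catalyse the reaction. Function is easier to measure directly, because the NADPH produced absorbs at 340 nm. Fresh activity alone is incomplete, however, since many severe G6PD variants cause deficiency mainly through instability.

The blot ranking is very likely to be unreliable for choosing cell models, so she should make two changes. She should replace it with specific activity measured from initial NADPH production, at saturating and near-physiological substrate concentrations, and she should measure activity retained after incubation at 37 °C with a fixed, low NADP concentration. The four variants performing worst against wild type would be much safer candidates for severe deficiency.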